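Dear student,

Spectral fitting is supposed to tell us how much of the messenger GABA a brain contains. The software divides a signal among the shapes it is offered. Offer none for the overlapping macromolecules, and GABA's share is probably exaggerated, however tidy the fit.

Psychologists, meanwhile, map the places toward which remembered dots drift. When they specify the number of places beforehand, neighbouring regions can collapse into one misplaced point. Neither model can object to what it was given, so each adjusts what it can.

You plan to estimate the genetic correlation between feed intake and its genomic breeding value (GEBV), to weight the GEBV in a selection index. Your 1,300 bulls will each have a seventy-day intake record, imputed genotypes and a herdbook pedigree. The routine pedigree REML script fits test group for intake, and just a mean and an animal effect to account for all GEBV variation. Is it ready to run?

Your script offers one source of variation where there may be two, like the short list of shapes or places. Genetic variance would take up the surplus, which should reduce the correlation and misweight your index. Omitting a positive residual covariance should push the correlation upward, and you cannot count on cancellation.

Please amend it first. Theory gives a GEBV a heritability of one, yet estimates can be as low as 0.4, probably through faulty imputation and parentage. Add an estimated GEBV residual, started at 5% or more of its variance, and estimate its covariance with the intake residual, since your bulls have both records. Return to the simpler script only if that variance converges to zero.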